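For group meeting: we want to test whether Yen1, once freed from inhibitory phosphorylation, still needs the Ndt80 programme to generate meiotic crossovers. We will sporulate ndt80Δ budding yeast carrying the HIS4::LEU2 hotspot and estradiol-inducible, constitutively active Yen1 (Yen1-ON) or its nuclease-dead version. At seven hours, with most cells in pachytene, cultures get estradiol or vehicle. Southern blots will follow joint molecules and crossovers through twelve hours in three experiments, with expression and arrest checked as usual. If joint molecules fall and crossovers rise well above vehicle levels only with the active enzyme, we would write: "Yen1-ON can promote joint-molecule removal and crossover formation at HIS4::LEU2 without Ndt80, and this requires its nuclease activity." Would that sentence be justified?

If Yen1-ON can work without Ndt80, it should cut the joint molecules that pile up in the arrest, and crossover bands should rise as they disappear. That's your hoped-for result, so how else could we get it?

The obvious route is that some cells slip out of pachytene, make Cdc5 and activate the usual resolvases. But NDT80 is deleted, so even those cells wouldn't be using Ndt80, and you're checking the arrest anyway. Could estradiol or the induction system do it? The nuclease-dead strain gets both. With expression checked, it also covers an abundant protein simply binding junctions or displacing something that protects them. And the crossovers that accumulate slowly in ndt80Δ cells will be there in the vehicle cultures.

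Now, an unleashed nuclease could just damage DNA, making joint molecules vanish from the blot. But degradation wouldn't build discrete crossover fragments well above vehicle levels, and unwinding the intermediates would give noncrossovers. Could their loss inflate the crossover fraction by shrinking the total signal? They're a small share of the DNA in the lane, so that effect would be slight. Cutting during extraction is a poor candidate too, since the enzyme needs magnesium and DNA preparation chelates it and destroys protein.

What about Yen1-ON making the first cut and another enzyme finishing, or creating some new recombination substrates? The blots wouldn't exclude either, nor show that every lost joint molecule became a crossover. But you've written "can promote", which holds in those cases. You've also confined the claim to this enzyme and hotspot, without suggesting that native Yen1 normally does this or that the crossovers are normally patterned.

So yes, if that pattern holds across the three experiments, the sentence is justified. I'd run it as planned and keep the wording.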